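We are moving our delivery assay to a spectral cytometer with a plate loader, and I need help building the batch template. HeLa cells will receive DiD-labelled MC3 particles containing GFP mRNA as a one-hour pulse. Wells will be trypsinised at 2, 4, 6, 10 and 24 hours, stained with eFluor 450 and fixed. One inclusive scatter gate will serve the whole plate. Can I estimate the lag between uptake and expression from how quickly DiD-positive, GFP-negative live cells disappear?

That curve is likely to mix expression lag with changing cell damage. MC3 treatment produces membrane-compromised HeLa cells with low forward scatter, near-normal particle signal and essentially no early GFP. About half pass as eFluor 450-negative, which unmixing cannot repair. This population dwindles after roughly six hours and shows faint GFP by 24, so it can mimic healthy late expressers.

Add unfixed aliquots at every time point, including untreated controls. Stain for 15–30 minutes, in the dark at room temperature, in 100 µL of binding buffer with 5 µg/mL propidium iodide and titrated Annexin V, starting at 1:200. Add 400 µL of buffer and acquire from tubes without washing. This pair labels all the damaged cells.

Compare the two stains, then back-gate your DiD-positive, GFP-negative "live" events onto scatter. Give the template separate main and low-scatter gates, checked on unfixed and fixed samples, and export frequency, uptake and GFP for each. Make your first lag fit on stain-negative cells in the main gate, and plot damage as its own curve.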